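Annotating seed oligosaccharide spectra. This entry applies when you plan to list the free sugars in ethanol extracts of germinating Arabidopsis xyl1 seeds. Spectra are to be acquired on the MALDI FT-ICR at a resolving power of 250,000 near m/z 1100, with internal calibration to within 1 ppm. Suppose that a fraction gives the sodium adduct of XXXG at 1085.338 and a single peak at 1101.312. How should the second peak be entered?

Enter it as the potassium adduct of unmodified XXXG.

1. Recall the two candidates. Extracts of germinating xyl1 seeds contain oxidized XXXG, whose sodium adduct is calculated at 1101.333. Routine MALDI-TOF merges that ion with the potassium adduct of ordinary XXXG, so a peak from such an instrument would need further work.

2. Compare their spacing with the instrument's performance. The candidates lie 0.021 Da apart, or about 19 ppm. At a resolving power of 250,000, peaks here are only about 0.004 Da wide, so the two ions would appear separately. The calibration is also ample for telling which is which.

3. Subtract the sodium adduct's mass, because the exact interval identifies the change. Here, 1101.312 − 1085.338 = 15.974 Da, which matches replacement of sodium by potassium. An additional oxygen would give 15.995 Da.

4. Record that interval beside the assignment so that others can see its basis. This peak needs no respotting or LC-MS/MS. Label it XXXG [M+K]⁺ and continue down the peak list.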